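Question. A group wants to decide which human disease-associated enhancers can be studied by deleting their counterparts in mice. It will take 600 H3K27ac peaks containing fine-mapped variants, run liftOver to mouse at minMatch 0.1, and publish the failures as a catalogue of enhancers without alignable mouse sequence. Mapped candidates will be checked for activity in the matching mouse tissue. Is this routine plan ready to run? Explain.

Model answer. One might object that shared sequence need not mean shared function, but the plan already tests activity in mouse.

The weakness lies in an asymmetry: positive results get a second test, while negative results are accepted from one procedure. A heuristic search gains speed by leaving possibilities unexplored. Its negatives therefore depend on which possibilities it skipped, and some turn positive under a differently designed search.

In this plan the negatives are regions absent from one set of pairwise chains. Relaxing minMatch admits partly covered peaks but does nothing for uncovered ones. The catalogue will probably be substantially too long, and readers will abandon mouse experiments that were possible. How many entries would be wrong cannot be known in advance for these enhancers.

The plan is not ready, because "non-alignable" should mean that both pairwise chains and an independently built multispecies alignment have failed. The group should add Ensembl EPO, convert to matching assemblies, and query all 600 peaks, accepting those with at least one base aligned to a mouse base. A peak placed by either source goes forward to the activity test. Because a union gathers errors from both sources, the group should also examine flanking genes for rescued peaks and see whether a stricter aligned-base requirement alters the list. Only the double failures belong in the catalogue, under the heading "not alignable by either method".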